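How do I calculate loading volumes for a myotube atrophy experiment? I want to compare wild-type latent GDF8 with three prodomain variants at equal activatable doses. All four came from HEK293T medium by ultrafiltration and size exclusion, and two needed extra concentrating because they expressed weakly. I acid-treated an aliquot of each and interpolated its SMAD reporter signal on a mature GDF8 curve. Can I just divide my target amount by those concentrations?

Those concentrations could leave you underdosing the weak expressers, which would then look like a variant effect. Acid can unmask reporter activity in carried-over host material, and extra concentrating enriches that too. Interpolation credits it all to GDF8, even when untreated aliquots are silent and titrations look clean.

Get a better denominator first. Make empty-vector preparations matching each stock's starting volume, fractions and concentration factor. Give stocks, mocks and buffer an hour at pH 2.5, neutralize, and assay below saturation with and without 100 nM GASP1, which selectively inhibits GDF8 and GDF11. Make sure it shuts off a comparable standard dose.

Turn each reading into GDF8 equivalents, take away the GASP1 value, and correct for dilution. Your loading volume is the target amount divided by this GASP1-sensitive concentration.

Trust it if dilutions agree, a standard spike into activated mock is recovered, and the unblocked remainder resembles the mock. Repurify any stock that is mostly background. Also confirm GASP1-sensitive activation on reporter cells expressing the protease TLL2, with mock and no-TLL2 wells, remembering that prodomain variants may alter cleavage.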